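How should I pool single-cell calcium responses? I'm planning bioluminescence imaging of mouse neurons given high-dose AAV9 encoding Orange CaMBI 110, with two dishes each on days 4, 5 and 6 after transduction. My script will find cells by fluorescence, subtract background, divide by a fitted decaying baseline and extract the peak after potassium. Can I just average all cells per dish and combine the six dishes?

Most people would ask about furimazine running down, but your fitted baseline already allows for it.

Look instead at the fact that you're pooling samples with increasing amounts of reporter. Anything prone to clumping can pass a point where extra material reduces the signal. Soap-like compounds show this in dye assays of lipid binding, where high doses read as weaker binding, probably because clusters capture and quench the dye.

Your older dishes are those high doses. They will pull the mean down, and you'll conclude that the neurons respond more feebly than they do.

Too much Orange CaMBI 110 produces puncta, and punctate cells have little bioluminescence and no stimulus response. They still fluoresce, so your script will happily include them. Schedule all six dishes for day 4, staggering transductions if needed. Aggregation can be extensive one day later, though the evidence for that timing is slim, so monitor from day 3. Save a high-magnification fluorescence image of each field, exclude punctate cells without seeing their traces, and report that fraction beside each dish's mean.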